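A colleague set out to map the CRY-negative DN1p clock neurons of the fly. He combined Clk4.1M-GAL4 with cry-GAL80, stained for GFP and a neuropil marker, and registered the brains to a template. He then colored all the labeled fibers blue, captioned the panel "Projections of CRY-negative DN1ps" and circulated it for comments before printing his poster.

These images show whichever cells escaped repression, and that can include entire CRY-positive groups despite cry-GAL80. The caption may therefore credit the target with its neighbors' fibers. He should keep every cell type of the parent driver as a candidate until he sees that it lacks GFP. That means counterstaining for PER and CRY and identifying the labeled somata in each brain. He can then exclude known, distinguishable arbors of unwanted cells, leave shared paths unassigned, and confirm the remainder with an independent, narrower driver.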